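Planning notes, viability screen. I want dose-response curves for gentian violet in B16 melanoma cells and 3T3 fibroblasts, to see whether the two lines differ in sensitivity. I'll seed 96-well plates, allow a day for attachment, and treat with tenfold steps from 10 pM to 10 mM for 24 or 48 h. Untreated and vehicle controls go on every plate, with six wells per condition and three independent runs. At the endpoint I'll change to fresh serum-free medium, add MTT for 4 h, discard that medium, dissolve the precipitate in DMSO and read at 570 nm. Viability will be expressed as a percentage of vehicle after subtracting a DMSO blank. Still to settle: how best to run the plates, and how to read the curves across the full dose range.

Run matched treated wells without MTT at every dose, wash all wells gently before adding MTT, and subtract the matched readings. A DMSO blank alone will overstate viability at high doses, and the curves may turn upwards even where all cells are dead.

The reason is compound colour. That would be no concern with something colourless such as melatonin, but gentian violet absorbs intensely near 590 nm, overlapping formazan at 570 nm. It binds to cells, including dead ones, and to plastic, so it survives medium changes and is then extracted by DMSO. Roughly 10 µM in the extract gives a few tenths of an absorbance unit, which needs only 1% carryover from a 1 mM well. Interference should be negligible at nanomolar doses but could matter from the micromolar range upwards.

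The two lines may retain different amounts, so each needs its own dye-only wells containing cells. Exclude doses where background dominates, fit IC50 values to corrected data, and confirm any difference between lines by cell counts.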